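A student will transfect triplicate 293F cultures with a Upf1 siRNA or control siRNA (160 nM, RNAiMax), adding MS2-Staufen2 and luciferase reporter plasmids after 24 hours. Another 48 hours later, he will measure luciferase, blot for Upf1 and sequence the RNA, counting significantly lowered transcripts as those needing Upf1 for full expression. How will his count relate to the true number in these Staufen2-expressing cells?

The direction of change matters here. Upf1 promotes RNA decay, so depleting it mostly raises its direct targets, and transcripts that really need it will largely fall through indirect effects. An siRNA, however, also lowers transcripts whose 3′ UTRs match its seed sequence. A single duplex can repress tens to hundreds this way, and 160 nM is well above the roughly 10 nM usual with RNAiMax. That could rival or exceed the real set of decreases. The control has a different seed, so it won't cancel the effect, which will reproduce across triplicates however convincing the Upf1 blot looks.

Incomplete knockdown and limited power work the other way, hiding some real dependence. Those losses should mainly involve weak responses, and he can't assume they balance the false entries.

His count will most likely overestimate the number of transcripts that appreciably need Upf1, although the size of the excess requires a test. He should titrate the siRNA down and check whether seed matches are enriched among the lowered transcripts. He should then count only those that also fall with a second Upf1 siRNA carrying a different seed, or recover with siRNA-resistant Upf1, keeping Staufen2 expression comparable throughout.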